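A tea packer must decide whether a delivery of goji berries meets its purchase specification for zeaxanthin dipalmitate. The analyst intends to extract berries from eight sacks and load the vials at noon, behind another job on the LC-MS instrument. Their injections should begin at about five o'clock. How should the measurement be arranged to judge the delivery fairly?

**1. Most analysts would cool the waiting vials. What would that do?**

It could fail a good delivery. At 10 °C, this ester's signal in goji extract drops about ten percent hourly, so five hours brings a serious underestimate.

**2. Would the same happen to another very apolar ester?**

That needs checking. Divide one extract between cold and 20 °C vials, wait a batch's length, and compare peak areas. A cold deficit beyond injection scatter means chilling costs signal.

**3. Which tray setting suits this delivery?**

Choose 20 °C, where the zeaxanthin dipalmitate signal is stable.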